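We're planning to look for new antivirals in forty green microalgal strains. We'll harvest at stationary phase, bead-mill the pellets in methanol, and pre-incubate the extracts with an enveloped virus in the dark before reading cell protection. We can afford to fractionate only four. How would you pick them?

All your candidates run on the same basic chemistry. If any routine product of it is active in tiny amounts, the best scores may just mark the samples that hold the most.

For photosynthetic cells I'd suspect pheophorbide A, a chlorophyll breakdown product. Traces can wholly explain a leaf extract's protection against enveloped viruses, dark incubation included, so you might spend all four places rediscovering it. Labs disagree about the effect, and I'm extrapolating to algae, so test it.

Buy an authentic standard and measure the pigment in all forty extracts by HPLC at 650 nm. Run its dose-response curve three times independently in your assay, then work out what protection each extract's pigment should give. Use non-toxic doses, diluted enough to keep that prediction well below 100%. Among strains protecting above 80%, pick the four with the largest significant margin over prediction.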